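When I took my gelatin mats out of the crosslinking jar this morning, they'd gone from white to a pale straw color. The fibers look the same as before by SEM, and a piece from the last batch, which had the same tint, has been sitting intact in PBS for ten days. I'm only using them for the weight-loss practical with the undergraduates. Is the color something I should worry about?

No, a pale straw color is normal for crosslinked gelatin. Assuming your jar contains glutaraldehyde, the tint comes from its reaction with the protein's amino groups. With unchanged fibers and a similar piece intact after ten days in PBS, you can go ahead and use them.

Before the students handle them, air the mats in the fume hood overnight to clear residual vapor, and have everyone wear gloves. It also helps to rinse the pieces in water and dry them before taking starting weights, so that anything readily soluble isn't counted as degradation.

Your main difficulty may be that they are too stable to lose much weight in PBS during a class. If you need a result in one session, try trypsin or collagenase at about 0.1 to 1 mg/mL and 37 °C, with buffer alone as the control. Test a spare piece first to set the timing. For a practical lasting several weeks, you could instead compare these with mats given a shorter crosslinking time.

Aim for at least 10 to 20 mg per piece on an analytical balance. Have the students rinse off the PBS before drying to constant weight, since leftover salt can hide the loss, and weigh promptly from a desiccator because gelatin picks up moisture quickly.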